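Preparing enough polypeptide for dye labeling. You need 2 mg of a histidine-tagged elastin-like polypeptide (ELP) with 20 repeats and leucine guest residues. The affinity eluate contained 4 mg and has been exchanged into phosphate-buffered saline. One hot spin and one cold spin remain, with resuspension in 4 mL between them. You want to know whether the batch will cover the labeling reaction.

The final yield counts only chains that redissolve between the two spins. Short, hydrophobic ELPs may stay clumped at temperatures well below those that assembled them, although longer relatives dissolve easily. After gentle mixing alone, your labeling material could leave with the debris. Your planned 1 mg/mL exceeds the approximate 0.4 mg/mL level where this becomes a particular concern.

1. Keep the warm stage as brief as aggregation allows, counting bench time as warm. Spin at once and put the pellet on ice.
2. Add more than 10 mL of ice-cold buffer for your 4 mg. Dilution alone may not undo precipitation.
3. Before the cold spin, bath sonicate on ice for 30 minutes, replacing the ice as it melts.
4. Spin a small portion cold and run both fractions on a gel. If product is still pelleting, add cold buffer and sonicate the batch further.
5. Spin the batch and measure soluble protein before committing dye.

Experience is mixed across labs and these numbers are only starting points, so let your gel decide.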